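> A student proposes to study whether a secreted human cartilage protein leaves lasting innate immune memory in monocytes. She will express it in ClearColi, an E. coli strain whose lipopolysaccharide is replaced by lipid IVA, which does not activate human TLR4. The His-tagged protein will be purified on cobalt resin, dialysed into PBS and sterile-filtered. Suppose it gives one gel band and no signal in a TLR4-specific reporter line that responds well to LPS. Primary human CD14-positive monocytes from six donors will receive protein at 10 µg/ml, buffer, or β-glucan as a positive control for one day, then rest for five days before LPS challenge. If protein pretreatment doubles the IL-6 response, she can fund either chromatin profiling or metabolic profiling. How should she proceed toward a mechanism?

Either profiling method would be informative only if the cartilage protein itself caused the doubling, so consider what else could produce it. Ordinary endotoxin is a poor candidate, given the strain and the negative reporter. Residual lipid IVA can antagonise human TLR4, but carryover should most directly reduce the LPS response. Free imidazole and cobalt should largely disappear during dialysis, and comparisons within donors handle their different baselines.

Other bacterial products are harder to dismiss. ClearColi still makes lipoproteins and peptidoglycan, which monocytes detect through TLR2 and NOD2. From general immunology, NOD2 stimulation can induce this kind of training, while TLR2 stimulation can enhance or suppress later responses depending on dose. Such material could accompany the protein through one affinity column, remain bound during dialysis and pass the filter. At 10 µg/ml protein, contamination of just 0.1% supplies 10 ng/ml, a plausible active concentration for a lipopeptide. Neither the gel nor the TLR4 reporter would reveal it, and the buffer control has never encountered bacteria.

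Genuine training remains plausible, because some matrix proteins act as damage signals. However, nothing measured favours that explanation, and I would consider contamination at least as likely. Both could yield increased glycolysis and activating histone marks, so either expensive experiment might give a convincing mechanism for the wrong stimulus.

A mock purification would miss contaminants carried by the protein itself, and blocking TLR2 would be ambiguous because the protein might really use that receptor. Changing the production host separates the explanations more cleanly, and also gives a secreted protein more natural folding and glycosylation.

If she sees the doubling, she should therefore hold the profiling money and repeat the assay with the same protein made in mammalian cells, alongside the ClearColi preparation at matched concentration in the same donors. If only the bacterial preparation works, contamination becomes the leading explanation, although glycosylation differences remain possible, and she should not profile it. If both work, she should fund chromatin profiling with the mammalian material, since that more directly addresses what persists after the stimulus is removed.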